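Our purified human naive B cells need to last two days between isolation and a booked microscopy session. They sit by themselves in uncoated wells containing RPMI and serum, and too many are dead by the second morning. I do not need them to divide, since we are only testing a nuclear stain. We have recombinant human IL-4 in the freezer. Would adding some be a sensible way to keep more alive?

Most people would try a little IL-4 first, and that is the right move here. It is a well-established survival factor for resting naive B cells.

The time to hesitate is when B cells are being expanded on CD40L feeders with IL-21. There, IL-4 can lower viability and yield, particularly if the feeders express CD40L strongly. Your cells are resting alone in serum-containing medium, with neither stimulus supplied, so that interaction is no reason to withhold it.

Split your next preparation into replicate wells with 0, 1 and 10 ng/mL IL-4, added straight after isolation. Keep cell density and serum the same throughout. At 48 hours, use a viability dye and count the absolute number of live cells. Choose the lowest dose that gives good recovery, and check it with another donor.

IL-4 also raises surface proteins such as CD23, so record the treatment and use it consistently across samples. That should not prevent you from testing a nuclear stain.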